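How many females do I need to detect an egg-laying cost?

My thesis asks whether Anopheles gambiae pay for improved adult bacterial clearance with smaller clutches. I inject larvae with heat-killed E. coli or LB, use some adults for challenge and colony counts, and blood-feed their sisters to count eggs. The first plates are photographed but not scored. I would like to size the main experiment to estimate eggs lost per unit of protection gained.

First make sure there is protection to pay for. Larvae given heat-killed E. coli are likely to become adults that clear bacteria much as controls do. Your ratio would then have a denominator near zero, and equal clutches could be misread as free immunity. More females will not fix that.

Switch to living, tetracycline-sensitive lab E. coli, delivering around 34,000 colony-forming units in 69 nL to early fourth instars. Expect female loads to drop by a little over half. Challenge at five days of adulthood with a tetracycline-resistant strain, and plate on tetracycline a day later so that only the challenge is counted.

Keep your killed and LB groups, and add uninjected larvae and a group given 1 µm carboxylate-modified microspheres (0.2% solids in PBS). What seems to matter is material lingering through metamorphosis, though this is not established. Beads check that idea and help separate the cost of immune stimulation from damage by ongoing infection.

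Confirm lower loads across three independent batches, then use their clutch variance for your power calculation. Describe the benefit only as clearance, because females may not survive any better.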